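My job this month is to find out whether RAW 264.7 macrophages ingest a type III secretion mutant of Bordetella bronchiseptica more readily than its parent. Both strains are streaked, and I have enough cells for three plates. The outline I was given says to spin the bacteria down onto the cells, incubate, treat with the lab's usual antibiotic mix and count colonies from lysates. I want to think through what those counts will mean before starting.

Two errors could mislead me. Bacteria surviving outside would blur a real difference, while the parent's cytotoxicity could create a false one by letting gentamicin into dying macrophages.

The killing step comes first. I might recover just a thousand bacteria from ten million, so an enteric dose near 100 µg/mL can't be taken on trust. I'll pencil in 1 mg/mL for 30 minutes at 37 °C. That number has little behind it, so each strain gets a cell-free test of its full inoculum in doubling steps from 0.25 to 2 mg/mL. I'll wash, plate the entire sample, and accept the lowest dose that is repeatedly colony-free.

To spare the macrophages, I'll infect for an hour at 100:1 with no spin. After the drug, lactate dehydrogenase in the medium should match uninfected wells. If it's higher, I'll use fewer bacteria.

Then I can wash, lyse in 0.5% Triton X-100 and calculate 100 × recovered count / input count. I'll believe a difference once microscopy distinguishing attached from ingested bacteria agrees.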